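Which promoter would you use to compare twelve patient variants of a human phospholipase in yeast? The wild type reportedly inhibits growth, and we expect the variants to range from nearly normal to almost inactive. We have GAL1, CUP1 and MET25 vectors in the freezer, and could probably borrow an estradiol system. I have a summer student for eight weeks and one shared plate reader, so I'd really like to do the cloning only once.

I'd clone into your GAL1 vector and drive it with estradiol, using the Gal4-based regulator GEV (Gal4 DNA-binding domain, estrogen receptor and VP16). This gives graded expression in glucose, and the same plasmids still work with galactose if the loan falls through. Check what you're borrowing, because the Z3EV and LexA systems need their own promoters.

You want a dose range because full induction can make a variant with a little activity look as toxic as wild type. Low doses should separate the nearly normal variants, and high doses the nearly dead ones.

1. In weeks one and two, make wild type and a catalytically dead control in a CEN vector, with a small tag away from any targeting sequence. Confirm that wild type inhibits growth more than the control, and order the variants meanwhile. If both stop growth on galactose, compare them on glucose, where GAL1 leak can be enough for a very potent enzyme, and at low estradiol doses.
2. In week three, test both controls and empty vector with no estradiol and a threefold series from about 0.3 to 300 nM, keeping ethanol constant. Strong GEV activation can itself slow growth, so compare with empty vector at each dose.
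3. In weeks four to six, run three transformants per variant at four to six informative doses, with controls on every plate. Start at an OD600 of about 0.05, read for 24 to 48 hours at 30°C, and compare the doses that halve growth.
4. Use the last two weeks for repeats and a western blot, which distinguishes poorly expressed variants from poorly active ones.

If reader time is scarce, grow the plates in a shaker and take a few timed readings, resuspending first. Keep all precultures in glucose without estradiol to avoid selecting suppressors.

Plain galactose induction is fine for sorting variants into active and inactive, provided the dead control grows, but titrates poorly in ordinary strains. CUP1 is the best of your three for titration without borrowing, provided its leak is tolerated. I'd skip MET25, which is also leaky and ties expression to methionine supply.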